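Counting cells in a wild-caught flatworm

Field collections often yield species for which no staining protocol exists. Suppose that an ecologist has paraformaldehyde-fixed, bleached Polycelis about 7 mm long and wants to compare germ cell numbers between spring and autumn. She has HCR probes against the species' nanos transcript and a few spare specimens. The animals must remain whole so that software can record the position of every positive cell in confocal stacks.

The best starting treatment is DEEP-Clear S1 for 30 minutes at 37°C, even though the pigment is already gone. In small Schmidtea mediterranea, S1 both evens out deep labeling and brightens each cell. The customary proteinase K digestion chiefly aids penetration, which can leave cells too faint to outline, and it contributes nothing further alongside S1.

That ranking comes from a single laboratory and may not hold in a larger animal of another species. The ecologist should therefore divide her spare specimens into S1-treated, digested and untreated groups. All should receive four 30-minute probe washes at room temperature, which in Schmidtea give about triple the signal of washes at 37°C. All should be mounted alike, for example in Fluoromount-G, and never in Scale S4, which destroys the signal.

With imaging settings held constant, she can plot each cell's intensity against its depth and choose the treatment that keeps the deepest cells bright. Manual counts in deep planes test the software, while no-probe specimens and tissue lacking the transcript test specificity after the less stringent washes.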